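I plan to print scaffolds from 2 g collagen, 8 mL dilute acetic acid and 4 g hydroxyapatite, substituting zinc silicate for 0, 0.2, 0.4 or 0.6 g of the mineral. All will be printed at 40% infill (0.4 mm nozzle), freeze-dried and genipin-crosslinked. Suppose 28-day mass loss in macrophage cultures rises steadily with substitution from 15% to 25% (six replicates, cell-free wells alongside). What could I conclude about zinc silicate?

A macrophage settling on one of these scaffolds meets crosslinked collagen and mineral. Over hours it attaches, and over days it releases proteases and acid and engulfs loose particles. Meanwhile, medium soaks the struts and dissolves material whether or not a cell is nearby, and each medium change renews that process.

The cell might encounter different pores as substitution rises. However, every ink contains 6 g of solids in 8 mL of liquid, with the same nozzle, infill and drying. These largely determine both the printed channels and the pores left by ice. If loss scaled with accessible surface, going from 15% to 25% would require roughly two-thirds more area, which is unlikely from replacing at most 15% of the mineral.

The cell also experiences zinc accumulating between feeds. Modest concentrations can alter its behaviour, while roughly 100 µM or more can become toxic, so the macrophages may not be equally active in all groups by day 28. That would leave the mass trend intact but change its explanation. Zinc silicate makes up at most 10% of dry mass, so its dissolution alone could supply the extra ten percentage points only if essentially all of it left. That is a demanding requirement for a sparingly soluble mineral, although the acidic ink may make some more leachable. The cell-free wells measure this contribution directly.

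The supported conclusion is that replacing hydroxyapatite with zinc silicate increases scaffold mass loss dose-dependently under these culture conditions, with architecture unlikely to be the main cause. If cell-free loss rises in parallel, the added loss is chemical or physical. If the gap between macrophage and cell-free wells widens, substitution increases cell-dependent degradation. Claiming that zinc silicate stimulates the macrophages themselves would additionally require viability and activity measurements.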